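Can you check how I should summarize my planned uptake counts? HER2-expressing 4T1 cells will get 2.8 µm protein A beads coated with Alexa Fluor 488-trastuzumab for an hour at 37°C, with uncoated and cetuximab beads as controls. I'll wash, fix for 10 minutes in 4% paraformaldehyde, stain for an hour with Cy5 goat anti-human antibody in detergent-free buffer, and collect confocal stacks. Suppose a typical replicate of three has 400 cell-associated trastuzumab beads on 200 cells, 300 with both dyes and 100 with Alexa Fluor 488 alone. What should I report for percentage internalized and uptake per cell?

The calculation depends on which beads the secondary antibody can reach. Alexa Fluor 488 marks every trastuzumab bead, while Cy5 marks those exposed to the staining solution. Beads with both dyes are therefore outside, and those with Alexa Fluor 488 alone are scored as inside.

If the final figure were wrong despite clean controls, the likeliest source would be that access step. Uncoated and cetuximab beads test whether association depends on trastuzumab, but say little about whether Cy5 reports location correctly. Fixation could make membranes leaky, allowing internal beads to stain and lowering apparent uptake. To raise the true figure from 25% to 50%, though, half of all internal beads would have to be mislabelled. The antibody must cross both the plasma membrane and the membrane around the bead, and ten minutes of paraformaldehyde without detergent generally leaves these largely impermeable to IgG. An error of that size is unlikely.

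Conversely, external beads could escape staining in tight contacts with the cell, inflating uptake. A 2.8 µm bead usually presents a substantial exposed surface, however, and an hour is ample for labelling it. Partly engulfed beads should show a Cy5 cap, which confocal stacks can resolve, and should count as external. Any binding of the goat antibody to protein A would also be limited to accessible beads, so it would not upset the classification.

For this replicate, report 25% of cell-associated beads internalized (100 of 400) and 0.5 internalized beads per cell (100 over 200), equivalent to 50 per 100 cells. Total association is 2.0 beads per cell, of which 1.5 are surface-bound. Calculate these values separately for each of the three replicates and give their mean and spread alongside the controls. The percentage of cells containing a bead is a separate measure that requires cell-by-cell counts.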